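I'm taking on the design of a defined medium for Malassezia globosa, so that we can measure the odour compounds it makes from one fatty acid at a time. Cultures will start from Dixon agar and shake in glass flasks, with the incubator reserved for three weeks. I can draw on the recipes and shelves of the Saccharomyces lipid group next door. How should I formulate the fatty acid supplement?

Everyone warns that this species grows slowly, but three weeks leaves room for that.

The less visible risk lies in inheriting a way of dispersing insoluble food. A neighbour's recipe proves that the dispersant suits the neighbour's organism. In mine it might permit no growth, and I'd waste months adjusting vitamins and nitrogen, or discard a perfectly usable acid.

Next door will probably offer Brij-58. Two relatives of my yeast, M. furfur and M. pachydermatis, won't grow on oleic or palmitic acid in it after lipid starvation. They grow efficiently on the same acids in 1% Tergitol NP-40. No mechanism is known, so I can't assume either result for M. globosa. Tween is no way out, since it brings its own mixture of fatty acids.

I'll make warmed, filtered stocks of 10 mM palmitic acid in 10% Tergitol NP-40 and in 10% Brij-58, with a matching oleic pair, and dilute them tenfold beside detergent-only controls. The inoculum will be suspended in water and starved, so that leftover lipid can't flatter either recipe, and I'll confirm that it revives on Dixon agar. I'll adopt Tergitol if it gives growth with an acid and none alone.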